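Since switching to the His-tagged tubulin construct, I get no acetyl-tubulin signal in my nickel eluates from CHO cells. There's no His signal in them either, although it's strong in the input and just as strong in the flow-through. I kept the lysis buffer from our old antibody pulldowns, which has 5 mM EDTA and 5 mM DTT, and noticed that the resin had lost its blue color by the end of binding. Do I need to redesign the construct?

No, your buffer has almost certainly stripped the nickel. EDTA at 5 mM chelates it, explaining both the lost color and the tagged tubulin in the flow-through. DTT can also damage the resin by reducing nickel, though that usually turns it brown.

1. Use fresh resin and lyse in 50 mM sodium phosphate at pH 8, 300 mM NaCl, 10 mM imidazole and 0.5% NP-40, with EDTA-free protease inhibitors. Replace DTT with 0.5 mM TCEP if you need a reductant.
2. Include 1 micromolar trichostatin A and 10 mM nicotinamide, since HDAC6 and SIRT2 can deacetylate tubulin after lysis.
3. Bind for an hour at 4 °C, wash with 20 mM imidazole and elute with 250 mM.
4. Blot equivalent fractions of input, flow-through and eluate for His. The resin should stay blue, with signal moving into the eluate. Only then is the acetyl blot informative.

Saved flow-through can be desalted into the new buffer and rebound for a quick test, although it may have lost acetylation. If you need EDTA, use a chelator-resistant resin such as Ni Sepharose excel.

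Should binding remain poor, try a little lysate in 6 M guanidine, exchanging into urea washes and elution before running the gel. Binding only after denaturation suggests a buried tag, which would be the reason to move it or lengthen the linker.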